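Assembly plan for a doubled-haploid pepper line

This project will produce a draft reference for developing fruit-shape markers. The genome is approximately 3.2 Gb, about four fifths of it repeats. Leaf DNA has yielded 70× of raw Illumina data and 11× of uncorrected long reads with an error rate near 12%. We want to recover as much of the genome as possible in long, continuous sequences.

The central decision is which contigs DBG2OLC receives. It pairs long reads by shared contigs, so a complete set would introduce false links from collapsed repeats and noise from erroneous fragments, potentially costing both length and contiguity.

**Selection.** Unscaffolded SparseAssembler contigs will be plotted by length and depth. The depth at which long contigs concentrate, D, will be read from the plot. Contigs over 300 bp between about 0.5D and 1.5D will be retained. Rejection of most contigs and a third or more of their bases is acceptable, as long reads can supply those regions.

**Assembly.** Reads of 1 kb and above will be assembled using `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`, with `LD 0` for every new selection. Consensus will use the matching contigs, followed by Illumina polishing.

**Evaluation.** Support for this approach is narrow, so an all-contig run with the same parameters will provide baseline N50 and total length. Acceptance will also require good BUSCO recovery, high proper pairing, and unimodal depth and insert sizes.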